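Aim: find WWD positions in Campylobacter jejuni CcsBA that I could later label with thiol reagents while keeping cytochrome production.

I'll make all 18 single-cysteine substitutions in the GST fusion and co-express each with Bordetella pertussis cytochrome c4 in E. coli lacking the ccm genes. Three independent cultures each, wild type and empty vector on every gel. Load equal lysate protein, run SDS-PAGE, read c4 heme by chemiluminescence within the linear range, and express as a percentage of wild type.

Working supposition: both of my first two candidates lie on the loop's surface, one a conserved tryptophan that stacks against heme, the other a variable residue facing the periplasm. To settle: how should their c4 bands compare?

The c4 band reports accumulated, covalently attached heme, since SDS strips away most noncovalent heme. Replacing a stacking tryptophan with cysteine removes a large contact, worth roughly 1–3 kcal/mol, or about five- to a hundredfold in affinity. It can also misalign the heme vinyls with the CXXCH thiols. A variable residue facing solvent loses little by comparison, although both lie on the surface.

Could saturation hide that difference? If heme or apocytochrome supply limited output and CcsBA had threefold spare capacity, a tenfold slower mutant would still give about 30% of wild type. Erasing the gap would need spare capacity as large as the defect. That seems unlikely for a large, foreign membrane protein serving an overexpressed substrate. Unmatured apocytochrome is also degraded, so a slow mutant cannot simply catch up over hours of induction. The new cysteine could form disulfides in the periplasm, but most of the enzyme would have to be trapped to cripple the variable mutant, which is unlikely for an outward-facing thiol.

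Expect the tryptophan mutant to give a much weaker band, roughly a quarter of wild type or less and possibly near empty vector, while the variable mutant stays near wild type. The variable position is your better labelling candidate. An anti-GST blot will show whether a weak band also reflects less enzyme.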